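## Streptomycin also slows zeaxanthin epoxidation

Photoinhibition experiments use streptomycin to block chloroplast translation and thus photosystem II (PSII) repair. It is unsafe to assume that the xanthophyll cycle is unaffected because zeaxanthin epoxidase is nuclear-encoded, or because Fv/Fm matches the control.

In detached Arabidopsis, pea and tobacco leaves, streptomycin modestly slows epoxidation after moderate light stress while Fv/Fm matches water controls. Expect the de-epoxidation state (DEPS) to remain roughly ten percentage points above controls after 4 h of recovery. Under severe light stress in the cold, streptomycin leaves zeaxanthin formation unchanged, but increases photoinhibition and largely stops the later reconversion.

## Measure the pigments

Follow DEPS by HPLC, which reveals retention that Fv/Fm misses. This detects the side effect whatever its cause, but does not remove it.

1. Infiltrate dark-adapted leaf disks with 3 mM streptomycin or water for 1 h, preparing separate replicates for each time point.
2. Float them on water and apply your light treatment. A moderate regime is 1,000 µmol photons m⁻² s⁻¹ for 30 min at 20°C.
3. Allow recovery at 10–20 µmol photons m⁻² s⁻¹ and 20°C for 4 h, or 16 h after severe stress.
4. Sample before exposure, at its end and during recovery. Darken for 5 min, measure Fv/Fm and freeze in liquid nitrogen.
5. Extract in acetone, centrifuge, filter and run reversed-phase HPLC.
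6. Calculate DEPS = 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A is antheraxanthin and V is violaxanthin.

## Why it happens

Streptomycin does not directly inhibit the epoxidase in isolated thylakoids. In leaves, it increases loss of the enzyme after severe stress, but what slows epoxidation after moderate stress is unknown. An indirect response to blocked PSII repair is one possibility, and altered stromal redox conditions are another.

## Checking your system

If DEPS stays higher with streptomycin during recovery, treat zeaxanthin retention as a confound and try lincomycin to test drug specificity. If DEPS matches throughout recovery, retention is not a confound under those conditions.

## Where it applies

Spinach leaves show no effect after moderate stress and retain some epoxidation after severe stress, possibly because they take up less drug. Other doses, intact plants, repair mutants, lincomycin, chloramphenicol and treatment without high light are untested, so assume neither that they share the effect nor that they escape it.

By default, measure DEPS alongside Fv/Fm in streptomycin-treated and water-treated leaves before attributing a recovery difference to PSII repair alone.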